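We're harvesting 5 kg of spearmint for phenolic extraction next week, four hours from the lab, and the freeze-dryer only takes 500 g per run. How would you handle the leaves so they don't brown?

I would freeze the leaves on dry ice at the field, store them frozen and freeze-dry in batches. Browning starts when bruising or thawing lets polyphenol oxidase reach the phenolics, so once frozen, they must stay frozen until dry.

1. Pick in the cool of the morning after the dew has gone. Keep the stems shaded, strip them gently and freeze the leaves within about 30 minutes.
2. Pack thin, flat bags of 250 g, so each run takes two and the rest stay undisturbed.
3. Layer the bags with dry ice in coolers. Allow about 20 kg of dry ice and 150 litres of space, since mint is bulky. Let the coolers vent and carry them outside the passenger compartment.
4. Store at −80 °C if possible, although −20 °C will do for a few weeks. Ten runs at 24 to 48 hours each means booking up to three weeks.
5. Crush the frozen leaves in their bags, load onto prechilled trays with the condenser already cold, and apply vacuum immediately. Aim for about 0.1 to 0.2 mbar, starting the shelves near −20 °C if they are adjustable.
6. Dry until the midribs snap, then store airtight in the dark with desiccant. Let containers reach room temperature before opening, and mill just before extraction.

If dry ice is unavailable, bring whole, unwashed stems back loosely packed at around 4 °C, with a towel separating them from the ice packs. Intact mint tolerates four hours well, and you can strip and freeze it on arrival. This is also better than risking a partial thaw with too little dry ice.

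If you only need the extract, you can skip the drying queue by blending frozen leaves straight into ethanol, at about 4 litres per kilogram with 0.1% formic acid, using a solvent-rated blender. The leaf water brings this to roughly 80% ethanol. Freeze-dry one weighed portion so you can still report yields by dry weight.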